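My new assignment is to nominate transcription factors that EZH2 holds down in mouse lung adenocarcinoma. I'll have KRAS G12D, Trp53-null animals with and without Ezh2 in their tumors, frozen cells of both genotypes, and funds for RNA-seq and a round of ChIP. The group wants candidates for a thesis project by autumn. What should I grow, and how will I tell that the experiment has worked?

Thawing everything onto plastic would be quickest, but it would steer the thesis toward Hox factors. Those rise in Ezh2-null monolayers and remain silent in null tumoroids and tumors. Foxp2 rises regardless of which of the three I use, so that is how I'll recognize a working experiment.

I need tumoroids, with freshly sorted tumor cells to check them against. I'll start at about 5000 cells per 24-well insert in 1:1 supplemented DMEM/F-12 and growth factor-reduced Matrigel, feeding with 500 µL from below every second day for 10–14 days. PCR will confirm excision.

Expression comes before ChIP, since I need genes that actually switch on. Each material gets its own null-versus-wild-type test, and a candidate must clear both with log fold change above 0.5 and FDR below 0.05. I should expect very few. Spike-in-normalized ChIP will then pick out those losing at least half their H3K27me3.

I'll nominate the transcription factors in that group which go back down with restored wild-type EZH2 and stay up with the catalytically inactive version.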